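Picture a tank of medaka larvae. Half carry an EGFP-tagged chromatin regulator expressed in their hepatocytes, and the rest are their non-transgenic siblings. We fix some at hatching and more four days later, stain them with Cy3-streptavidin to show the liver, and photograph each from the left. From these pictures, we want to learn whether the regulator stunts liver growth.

The red signal comes from biotin inside hepatocytes, so it depends on their condition. Disturbed livers can stop staining while sibling livers stay bright, which mimics shrinkage. This happens in zebrafish overexpressing UHRF1, though medaka need their own check. So image both colors at each age, looking for green liver without red. While transgenics still show both, trace each color independently and confirm that the area ratio is close to one. Then outline transgenics by EGFP and siblings by streptavidin throughout. Later agreement is an assumption, so examine some older livers anatomically.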